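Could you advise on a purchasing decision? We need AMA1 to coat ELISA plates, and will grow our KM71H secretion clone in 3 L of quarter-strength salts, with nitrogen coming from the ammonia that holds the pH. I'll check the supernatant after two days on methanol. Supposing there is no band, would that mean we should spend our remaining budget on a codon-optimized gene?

That result wouldn't justify the order. Under these conditions AMA1 can be secreted and then suddenly and completely digested, and recoding the gene would give you the same vulnerable protein.

Make this run a pilot. Every few hours, measure ammonium and save supernatant for a reducing gel. A band that comes and goes shows that your gene works and the product is being degraded. Ammonium running out first would support nitrogen shortage, whereas ample ammonium would point away from it.

If you see that loss, first try 5 g/L ammonium chloride from inoculation, alongside an unchanged culture and one with 5.5 g/L sodium chloride. Provided the unchanged culture fails again, rescue by ammonium chloride only implicates ammonium, rescue by both suggests a salt effect, and no rescue suggests something else.

For your ELISA stock, copy the complete working process, including its supplemented one-fifth salts, EDTA, lowered copper and cobalt, and short induction. It delivers antigen, about half of it clipped, though the supplement's own contribution is unproven. Hold the gene order until you have seen the time course.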